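Dear student,

A hasty reader takes a sharp pile-up of Ion Torrent read edges for the end of a phage genome, especially when coverage drops there too. Yet both can fall short of the true end, for unknown reasons. They come from one library, and measurements with a common source inherit its omissions.

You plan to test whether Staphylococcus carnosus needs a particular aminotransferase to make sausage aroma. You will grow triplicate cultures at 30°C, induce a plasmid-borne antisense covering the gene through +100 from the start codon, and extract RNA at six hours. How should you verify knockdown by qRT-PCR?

Any primers chosen to avoid the antisense would all sample one side of its target. Like those sequencing signals, they would miss together whatever happens elsewhere. Downstream RNA is your library, although here the trouble is what lingers: it can stay almost unchanged while the bound site is depleted, probably by cleavage. You might discard a working construct.

Make your primary amplicon straddle the boundary, with one primer around +10 to +30 and the other around +160 to +200. The antisense and plasmid lack the second site, so confirm that pure plasmid gives no meaningful product. Laboratories report mixed results on such local loss, so check your gene with another amplicon at +250 to +370, and report the two separately.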